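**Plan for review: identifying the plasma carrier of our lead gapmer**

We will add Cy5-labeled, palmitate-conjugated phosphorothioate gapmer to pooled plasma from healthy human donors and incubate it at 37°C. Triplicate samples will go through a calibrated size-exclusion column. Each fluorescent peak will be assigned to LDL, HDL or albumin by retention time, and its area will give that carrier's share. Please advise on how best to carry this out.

Each peak in these traces sums the fluorescence from all complexes of similar size that survive the column. Expect most signal at 60–80 kDa, but retention time cannot assign it to albumin. That peak can persist in albumin-knockout mouse plasma, possibly on histidine-rich glycoprotein or transferrin.

The essential addition is a parallel run of your pool after verified, complete albumin depletion, which may behave differently from a mouse knockout. Include free-probe and unconjugated controls. A shift to lipoproteins or free probe, reversed by replacing albumin, points to albumin as the main carrier. A remaining bound peak shows that other proteins can produce it, without ruling albumin out in whole plasma.

To choose further depletion and add-back targets, measure Kd for both candidates, albumin and lipoproteins, with and without palmitate. Rank by binding-site concentration divided by Kd.

Also run isolated lipoproteins with the gapmer, with and without the other proteins. Signal lost in both suggests column dissociation, while loss only with proteins suggests competition.

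Proceed with these additions, and head the table's "albumin" column "60–80 kDa complex" for now.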